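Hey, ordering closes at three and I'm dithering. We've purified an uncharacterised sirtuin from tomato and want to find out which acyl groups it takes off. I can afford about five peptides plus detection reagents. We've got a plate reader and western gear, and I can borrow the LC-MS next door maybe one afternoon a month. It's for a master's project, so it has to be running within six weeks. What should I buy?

Order five unlabelled peptides on one backbone, carrying acetyl, crotonyl, succinyl, octanoyl and myristoyl lysine. That covers short, unsaturated, acidic, medium and long chains. A histone H3 peptide of about 12 residues centred on K9 is a sensible choice, with a tryptophan added for quantification. Ask for 5 mg each at 95% purity, and confirm delivery within four weeks.

For detection, buy NAD+, nicotinamide for standards, and a nicotinamidase-based sirtuin assay kit that accepts your own substrates. It will read all five on your plate reader, whereas westerns would need an antibody for each modification. Add a little human Sirt2 or Sirt3 as a positive control if you can't borrow some.

Start with 1 to 2 µM enzyme, 100 µM peptide and 1 mM NAD+ at 25 to 30 °C, sampling at 30 minutes and two hours, with blanks lacking enzyme or peptide. Dissolve the myristoyl peptide in DMSO first.

Book the LC-MS now, and freeze acid-quenched samples, including controls without NAD+, to run in one afternoon. That will confirm the products and catch activity too weak for the plate assay. If the kit breaks the budget, keep the peptides and rely on the LC-MS.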